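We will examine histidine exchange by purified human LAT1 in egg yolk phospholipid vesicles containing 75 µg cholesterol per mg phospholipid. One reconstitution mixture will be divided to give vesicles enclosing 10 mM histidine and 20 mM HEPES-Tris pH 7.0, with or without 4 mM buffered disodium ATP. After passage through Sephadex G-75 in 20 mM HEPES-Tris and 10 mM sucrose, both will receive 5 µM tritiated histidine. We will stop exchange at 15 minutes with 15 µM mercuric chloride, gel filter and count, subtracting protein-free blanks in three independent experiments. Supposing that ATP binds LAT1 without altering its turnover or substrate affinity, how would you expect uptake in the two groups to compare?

This assay relies on sealed vesicles that retain their counter-substrate and on a transporter that can be stopped before gel filtration. LAT1 suits it, being an obligatory, sodium-independent exchanger that is inhibited by mercurials. Uptake should therefore depend on the amount of active protein and the trapped histidine pool, both of which start out matched in a divided mixture.

The main asymmetry is osmotic. External sucrose balances the 10 mM internal histidine, but nothing balances the ATP and its counterions, which add roughly 15–20 mOsm. A cell with spare membrane would swell appreciably under such a gradient, whereas a small, taut vesicle resists it. For an assumed radius of 50–100 nm, the pressure of about 0.4 bar gives a tension of roughly 1–2 mN/m and an area stretch below 1%. Rupture generally needs several times that tension, and cholesterol strengthens the bilayer. A few unusually large vesicles might leak, but substantial loss of histidine is unlikely. Any rounding of flaccid vesicles would dilute the histidine without changing the amount trapped, and it would remain well above the concentration needed to saturate the inner site.

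The added ions might also act through a membrane potential or by interfering with the stop. However, histidine is mostly neutral at pH 7.0, its exchange for itself moves no net charge, and buffering the ATP prevents an appreciable pH difference. Gel filtration removes external ATP, so the mercury meets essentially the same solution in both groups.

Under the stated supposition, blank-subtracted uptake at 15 minutes should be essentially the same with and without ATP, within experimental error. Binding that changes neither turnover nor affinity is invisible to this assay, so equal uptake would not be evidence against binding.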